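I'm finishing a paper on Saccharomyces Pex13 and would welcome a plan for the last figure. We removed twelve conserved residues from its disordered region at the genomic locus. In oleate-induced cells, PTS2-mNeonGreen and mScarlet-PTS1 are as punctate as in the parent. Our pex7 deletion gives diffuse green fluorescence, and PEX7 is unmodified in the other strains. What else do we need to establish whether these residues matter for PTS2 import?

Your mutant has only been tested with its full supply of Pex7. That carrier is reused and can be present in large excess, so spare molecules and fresh synthesis may keep the puncta bright even if recycling fails. The deletion control cannot show this reserve. Build the figure around a comparison at low Pex7.

1. Prepare parent and mutant with native and reduced Pex7 expression. Keep the knockout, and put both reporters in all five strains.

2. For the reduction, insert a tetracycline-responsive riboswitch just upstream of the PEX7 start codon. Begin with 250 µM tetracycline during 16 hours of induction at 30 °C in rich medium with 2% glycerol and 0.1% oleate. Give the controls the same treatment.

3. Blot for Pex7 using a single C-terminal epitope, after confirming that the tag preserves import. Aim for about tenfold less protein, similar in parent and mutant. Take most care here: the parent must still import, so weaken repression if it fails. The starting conditions come from largely qualitative work on one motif.

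4. Measure peroxisome-to-cytosol fluorescence in both channels, comparing mutant with parent at each level. Look for a green gap that opens at low Pex7 while red stays normal. Loss of both suggests a general defect.

5. Locate Pex7 at native expression. Clear lysates at 2,000g, pellet organelles at 20,000g, and compare pellet with total, immunoprecipitating first if bands are faint. Enrichment in the mutant suggests failed return to the cytosol. It should vanish without Pex18 and Pex21 and largely persist without the PTS1 receptors.

If a gap appears, write that the residues are required when Pex7 is limiting. Depletion alone cannot separate poor recycling from weaker entry, and placing Pex7 inside the organelle requires protease protection. If nothing changes, report that no defect was detected at either level.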